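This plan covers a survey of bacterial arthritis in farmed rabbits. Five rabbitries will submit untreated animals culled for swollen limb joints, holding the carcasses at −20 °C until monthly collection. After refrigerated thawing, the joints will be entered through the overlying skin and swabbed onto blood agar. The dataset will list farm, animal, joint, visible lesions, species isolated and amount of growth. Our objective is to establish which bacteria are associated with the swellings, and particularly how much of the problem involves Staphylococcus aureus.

**Sample preparation.** S. aureus also lives on rabbit skin, and flaming alone may spare bacteria sheltered by fur. Counting every isolate would then overstate its role. Each site will be cleaned and treated with 70% alcohol. Once the fur is fully dry and flammable supplies are removed, it will be flamed for 2–4 seconds and incised with an unused sterile blade. Swabs must avoid the incision margins.

**Controls.** Because considerable contamination is likely to persist, an outwardly normal opposite joint will be sampled first wherever one exists.

**Quality measure.** We will calculate mixed cultures divided by joints sampled, split by joint type and by affected or control status. Support for this preparation is limited and comes from piglets, so we will review these fractions after every collection. Persistently high values will prompt us to consider aspiration immediately after euthanasia.

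**Main comparison.** Each species' frequency in affected joints will be set against its frequency in controls. A clear excess, with moderate or profuse pure growth and lesions, will support causation. Similar frequencies will be inconclusive, since controls can harbor unseen infection. Doubtful cases will go to histology.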